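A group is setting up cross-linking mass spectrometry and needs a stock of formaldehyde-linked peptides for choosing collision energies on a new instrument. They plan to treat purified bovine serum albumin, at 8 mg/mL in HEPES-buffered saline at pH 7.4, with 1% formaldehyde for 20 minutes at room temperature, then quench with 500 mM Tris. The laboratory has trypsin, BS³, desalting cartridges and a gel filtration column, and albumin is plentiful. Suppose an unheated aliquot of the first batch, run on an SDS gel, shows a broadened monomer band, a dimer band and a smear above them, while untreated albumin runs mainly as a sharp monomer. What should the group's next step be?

The untreated albumin runs mainly as a sharp monomer, so the changes come from the formaldehyde. A broadened monomer is what I would expect from variable modification and internal links that prevent full unfolding in SDS. The dimer and smear indicate links between molecules, which is unsurprising at roughly 120 micromolar protein.

Does the smear mean the batch is overdone? In a structural study I would worry about links formed through chance collisions. Here the purpose is to choose collision energies, and a peptide pair joining two albumin molecules should be as useful as one from within a molecule. Isolating the monomer would discard useful material, and gentler treatment would probably make already scarce linked peptides scarcer.

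Heavy modification could hinder trypsin by blocking lysines and arginines. However, distinct monomer and dimer bands remain, which argues against the sample being mostly an intractable network. I expect missed cleavages, which the search can accommodate. Switching to BS³ would simplify identification, but its links fragment differently, so the resulting energies would suit the wrong chemistry.

Reversal matters more, because formaldehyde links come apart with heat. A hot denaturation step could undo much of what the unheated gel shows, whereas a few hours at 37 °C should leave enough intact. Residual formaldehyde and its Tris adducts can be removed during an ordinary buffer exchange.

The gel also cannot tell me the mass of the links that survive digestion. A simple methylene bridge adds 12 Da, but two modified side chains, each carrying an extra carbon, could combine to add 24 Da. Searching only for the first could make a good preparation look empty.

I would take the whole batch forward to digestion, exchanging the buffer on the gel filtration column, pooling all the protein, then reducing, alkylating, adding trypsin and desalting. My two precautions would be to stay at or below 37 °C and to run one aliquot, searched for both mass additions, before treating the frozen remainder as the stock. I am fairly confident this batch will serve, although the yield of identifiable linked peptides remains an expectation until that run.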